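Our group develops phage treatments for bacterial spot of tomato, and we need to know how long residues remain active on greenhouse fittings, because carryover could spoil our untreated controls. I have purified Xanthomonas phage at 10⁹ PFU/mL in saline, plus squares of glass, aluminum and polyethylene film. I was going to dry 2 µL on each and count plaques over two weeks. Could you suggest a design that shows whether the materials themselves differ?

Change the inoculation so that each material receives equal PFU per wetted square millimeter. Your drops will sit tightly on polyethylene and flatten on clean glass. Since concentrated deposits outlast sparse ones, the film could look worse for carryover simply because of drop shape. For imitating stray spray, identical drops are appropriate if you state their density. To look beyond spreading, proceed as follows.

Begin with each cleaned material's footprint. Use scaled photographs of 2 µL saline drops, or measure the contact angle θ and calculate r³ = 3V sin³θ / [π(2 − 3cosθ + cos³θ)]. With V in microliters, πr² is the area in mm². Divide concentration × volume by this area, ignoring the size of the square, to get density.

Next, pick a target several logs above detection. Try holding the same volume and dose within equal marked outlines. If the liquid shrinks back or leaks out, dilute separately to target density × footprint / drop volume. For 10⁵ PFU/mm², a 12 mm² footprint takes 6 × 10⁸ PFU/mL and a 2.5 mm² footprint takes 1.25 × 10⁸ PFU/mL. Report the resulting unequal doses and drying times. Prepare another set of all three materials at a tenth of the target.

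Use a chamber with fixed temperature and humidity, and sample from deposition until plaques disappear, even if that exceeds two weeks. Leave out time zero when fitting log titer against log time, and let the fit bend. Report when each curve meets a shared detection limit, with confidence intervals.

Then plot log survival time against log density. Overlapping curves implicate density, and offsets suggest something else about the material.

Your phage, metal and film go beyond the evidence, which concerns glass and coated glass and leaves drying speed partly entangled with density. Check on aluminum that two doses, on areas giving equal density, persist similarly. Plant sap, porous matting and constantly wet fittings need their own tests.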